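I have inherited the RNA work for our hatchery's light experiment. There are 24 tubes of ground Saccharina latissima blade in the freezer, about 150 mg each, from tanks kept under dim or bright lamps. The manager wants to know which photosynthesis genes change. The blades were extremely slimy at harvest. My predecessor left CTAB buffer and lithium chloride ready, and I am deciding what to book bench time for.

Would slime alone justify that procedure? It would not if these were agar-producing reds, where I would expect several times more RNA from brief guanidine lysis and a silica column. But Saccharina is a kelp, so it is a brown seaweed. Browns carry phenolics and viscous alginate that tend to defeat columns, and this is where CTAB has its advantage. I will keep my predecessor's approach: lyse in CTAB, extract with phenol-free chloroform, precipitate with lithium chloride and treat with DNase. Three trial aliquots will confirm yield and integrity before I do the rest.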